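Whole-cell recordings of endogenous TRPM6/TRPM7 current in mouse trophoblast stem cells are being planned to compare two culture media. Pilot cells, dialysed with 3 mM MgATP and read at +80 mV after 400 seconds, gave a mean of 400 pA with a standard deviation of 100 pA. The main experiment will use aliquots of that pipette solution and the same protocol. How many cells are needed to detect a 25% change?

Begin with what produces each reading. A cell has a nucleotide-free current I0, of which MgATP leaves a fraction f, so that

I = I0 × f, where f = 1 / (1 + ([MgATP]/IC50)^h).

For these wild-type cells, starting values are an IC50 of 3.2 mM and an h of 1.8. Dividing the expression for the main experiment by that for the pilot gives the expected control amplitude:

I(main) = I(pilot) × f(main) / f(pilot).

This ratio matters when a nucleotide-free pilot is used to plan recordings with MgATP. Native TRPM6 gives only partial protection, so moving to 5 mM would leave about 30% of the current.

Here both stages use the same solution, and f cancels whatever its true value. The pilot already includes the inhibition, along with the relevant leak and noise. Correcting it would count the inhibition twice.

The ordinary calculation therefore applies. The target difference is 0.25 × 400 = 100 pA. For 80% power at a two-sided 5% level, with independent cells and similar variances,

n ≈ 16 × (SD/difference)² = 16 × (100/100)² = 16.

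Plan on about 17 successful recordings per medium, allowing for the small-sample t correction.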